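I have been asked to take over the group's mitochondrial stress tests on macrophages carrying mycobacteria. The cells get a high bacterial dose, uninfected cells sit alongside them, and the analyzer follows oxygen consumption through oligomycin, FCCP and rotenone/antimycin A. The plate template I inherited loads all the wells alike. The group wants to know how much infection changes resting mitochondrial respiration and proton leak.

Both answers depend on the last reading representing the non-mitochondrial oxygen use that was present earlier. I cannot assume that here. Infected macrophages can consume extra oxygen once FCCP has been followed by the inhibitors, sometimes ending above where they started. With this template I could overstate the effect of infection or even calculate negative respiration.

So I need background wells that never see FCCP. For every condition, controls included, I will keep at least six standard wells and add six on the same plate with vehicle in port B. After normalizing, I will find each added well's lowest rate following rotenone/antimycin A and average those within the condition. Taking that figure from the last baseline rate gives basal respiration, and taking it from the lowest oligomycin rate gives leak.

The two sets should track each other until port B, and leak should land between zero and basal. The effect has not been widely tested, so I will look at how my own traces end. If both sets finish together, the usual subtraction will do.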